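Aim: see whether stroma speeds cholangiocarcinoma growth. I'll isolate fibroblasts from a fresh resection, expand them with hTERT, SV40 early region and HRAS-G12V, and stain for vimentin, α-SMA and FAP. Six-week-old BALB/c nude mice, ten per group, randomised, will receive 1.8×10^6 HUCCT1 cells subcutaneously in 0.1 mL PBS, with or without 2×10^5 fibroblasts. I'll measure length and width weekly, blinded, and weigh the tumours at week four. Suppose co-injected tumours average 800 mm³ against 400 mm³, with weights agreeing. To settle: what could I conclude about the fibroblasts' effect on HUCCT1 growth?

I first need to ask what the extra 400 mm³ is made of, since calipers and a balance measure everything in the lump. Ordinary fibroblasts, or ones immortalised with hTERT alone, would generally persist poorly and add little bulk themselves. But these also receive the SV40 early region, whose large T disables p53 and Rb and whose small t inhibits PP2A, together with oncogenic HRAS. That is the classic combination for making human fibroblasts tumorigenic in immunodeficient mice. I would effectively be co-injecting sarcoma cells.

Could a tenth of the inoculum really supply half the final mass? At roughly 2×10^5 to 10^6 cells per mm³, the excess represents about 10^8 to 4×10^8 cells. Starting from 2×10^5, that takes roughly nine to eleven doublings, or one every two and a half to three days. This is quite plausible for RAS-transformed cells, even allowing for some loss after injection, so their own growth could explain much or all of the difference. Agreement between weight and volume cannot exclude it, and neither can vimentin, α-SMA and FAP staining, because transformed fibroblasts can retain those markers.

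I also doubt that these cells still represent the patient's stroma. Oncogenic RAS substantially changes cytokine and angiogenic factor secretion, so even real stimulation of HUCCT1 might come from the engineering.

I could therefore conclude only that co-injection produces larger masses, probably containing a substantial fibroblast-derived tumour. HUCCT1 growth itself could be increased, unchanged or reduced. I would repeat the experiment with early-passage or hTERT-only fibroblasts, add a fibroblast-only group, and measure the carcinoma directly, using luciferase-labelled HUCCT1 or CK19-positive fraction multiplied by tumour mass. A negative fibroblast-only group would not suffice for the transformed cells, because the carcinoma might help them engraft.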